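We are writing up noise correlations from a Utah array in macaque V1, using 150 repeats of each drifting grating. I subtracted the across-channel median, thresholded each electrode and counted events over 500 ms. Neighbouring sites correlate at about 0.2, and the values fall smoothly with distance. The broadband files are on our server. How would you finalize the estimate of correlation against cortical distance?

Your curve could partly reflect shared background voltage, which survives median subtraction and can also fade with distance. If a fraction c of events are shared artifacts, Poisson-like counts give r_observed ≈ c + (1 − c)r_true. Ten percent contamination would nearly double a true 0.1.

First plot the fraction of crossings coinciding within ±0.5 ms against distance. Chance is around 4% when the partner fires 40 spikes/s. Dropping a few electrodes won't cure a widespread excess.

The remedy is to whiten before thresholding. Take your high-passed, median-subtracted voltage X, find its covariance's eigenvectors E and eigenvalues Λ, and calculate W = E(Λ + εI)^(−1/2)Eᵀ with a tiny stabilizer ε. Omit events where WX exceeds 3σ and recalculate W from the rest of X, so spikes don't shape it. Transform the full recording, start detection at −6σ of the background, and inspect waveforms, rejecting anything beyond 20σ.

Now replot coincidences and correlations, equalizing rates if spikes were lost. The size of the inflation is poorly established, so report both versions. Multiunit pooling and drift may still raise the corrected curve.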